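A biologist who stops the protein TDP43 from forming droplets, and sees RNA splicing falter, naturally assumes that splicing needs droplets. But replacing all the aromatic residues in its flexible segments removes two tryptophans that assist splicing separately. Changing only the phenylalanines prevents droplets and largely spares splicing.

The scaffold protein TKS5 sets a similar trap. A double mutation in its lipid-binding domain keeps it off certain internal membranes, yet mostly does so by breaking its association with a membrane protein. Each mutant destroys more than its label admits.

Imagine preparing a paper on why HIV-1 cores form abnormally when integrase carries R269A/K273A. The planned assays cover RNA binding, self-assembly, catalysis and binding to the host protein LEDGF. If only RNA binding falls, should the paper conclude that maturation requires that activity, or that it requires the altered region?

The first wording argues by elimination from an incomplete list. Whenever residues serve several purposes, the consequences of unmeasured losses get assigned to the measured one. RNA binding here occupies the position of droplets or lipids, and its necessity would be overstated. The analogy has a limit, however: smaller changes untangle TDP43 and TKS5, whereas none of the tested substitutions untangles this surface.

Take the second wording. These integrase residues also bind the host protein INI1/SMARCB1, and R269A/K273A damages both interactions about equally, unseen by the planned controls. Compare the C-terminal domain's binding to viral TAR RNA and to INI1 residues 183–304, using subsaturating concentrations and about 100 mM NaCl. Subtract background and express each signal relative to wild type. Expect both to drop, and reserve the RNA claim until a separating mutant or independent evidence supports it.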